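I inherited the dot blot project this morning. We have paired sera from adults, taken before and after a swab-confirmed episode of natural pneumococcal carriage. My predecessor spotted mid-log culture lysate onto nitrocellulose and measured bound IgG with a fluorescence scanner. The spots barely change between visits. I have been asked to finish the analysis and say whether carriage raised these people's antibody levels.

The natural first move would be to raise the scanner gain or spot more lysate. But neither changes which proteins dominate the spot. These people carried bacteria growing in biofilms, and antibodies to proteins that are scarce in broth could have risen almost unseen. A membrane depends on its antigen just as an ELISA well does.

So I need biofilm lysate beside the broth lysate. I will check our strain with crystal violet first and bring in a strong former if it is weak, since otherwise a second flat result would tell me little. I will collect washed, adherent cells from a 24-hour static dish, lyse them and mid-log cells identically, and spot equal protein as measured by BCA. Both visits from each person will go on both preparations in one run, within the linear range, with negative controls.

For each lysate, I will subtract background and calculate after minus before. Human evidence for this is slim, so I cannot assume a rise. I will hold off writing "no change" until I have both answers.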